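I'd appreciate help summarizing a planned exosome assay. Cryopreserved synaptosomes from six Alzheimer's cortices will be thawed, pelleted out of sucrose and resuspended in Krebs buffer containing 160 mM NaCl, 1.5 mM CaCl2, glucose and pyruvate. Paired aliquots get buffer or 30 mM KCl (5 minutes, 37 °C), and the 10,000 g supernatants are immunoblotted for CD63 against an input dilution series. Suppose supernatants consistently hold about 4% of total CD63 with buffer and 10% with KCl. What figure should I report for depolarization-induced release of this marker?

Report a net depolarization-induced release of about 6% of total CD63 in 5 minutes, from 10% with KCl minus 4% with buffer. Give both underlying values too. You can add that this is a 2.5-fold increase over basal.

The subtraction works because the paired aliquots share the same donor, freezing, thawing, resuspension and warming. CD63 shed by terminals damaged during those steps is therefore already counted in the 4%, along with any spontaneous release.

Could the KCl itself break terminals and mimic secretion? It would have to rupture them well beyond what the handling already does, and these conditions are too mild to make that likely. Adding 30 mM KCl raises osmolarity by roughly 60 mOsm, or less than a fifth, which shrinks terminals slightly and does not burst them. The exposure is brief, and glucose and pyruvate support their metabolism. CD63 is also an integral membrane protein, so it would not simply diffuse out of a leaky terminal as a cytosolic enzyme would.

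Calculate the KCl-minus-buffer difference for each cortex, reading the bands within the linear range of your dilution series, and present the mean and confidence interval with n = 6. Suitable wording would be: "Depolarization with 30 mM KCl increased CD63 in the 10,000 g supernatant from about 4% to 10% of input, a net release of about 6% of total CD63."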